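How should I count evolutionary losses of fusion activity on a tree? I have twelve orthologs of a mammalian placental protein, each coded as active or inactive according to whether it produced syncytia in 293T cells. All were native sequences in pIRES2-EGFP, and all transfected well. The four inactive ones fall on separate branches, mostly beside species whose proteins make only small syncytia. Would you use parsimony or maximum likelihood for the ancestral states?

Either method will infer false losses if those four labels are wrong, so check them first. A downstream IRES-GFP can hide weak fusion even when the protein is native and the cells fluoresce.

Move the four ORFs, untagged, into a plasmid with no second cistron. Do the same for a weak positive, include empty vector, and score old and new constructs at matching times. Recode any ortholog that reproducibly fuses as active, then reconstruct the ancestors. Your eight positives stand. How often this affects placental proteins is unknown, which is why you need the retest.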